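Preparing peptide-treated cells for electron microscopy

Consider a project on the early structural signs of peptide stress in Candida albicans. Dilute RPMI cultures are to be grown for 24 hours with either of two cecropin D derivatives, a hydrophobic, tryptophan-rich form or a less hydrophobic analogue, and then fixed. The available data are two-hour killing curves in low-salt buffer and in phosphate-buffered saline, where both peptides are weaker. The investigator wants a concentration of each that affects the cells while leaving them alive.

A hasty experiment would present the damage from an overdose as an early sign of stress. Seeing weaker killing in saline, the investigator would raise both doses for RPMI, and would overshoot with the tryptophan-rich peptide.

Although saline weakens that peptide, it needs no increase in dilute RPMI cultures. The concentration that kills 99.9% of cells in low-salt buffer in two hours also inhibits those cultures by 90% over 24 hours, and its sublethal dose lies lower still. The analogue, despite being slightly stronger in buffer, needs about 30 times its own buffer concentration for that inhibition. Neither the saline result nor the relative's correction supplies the dose. Differing salt sensitivity is one possible cause of the contrast, but other ingredients of RPMI could be responsible.

The doses are found as follows.

1. Reproduce the microscopy cultures, using the same strain, RPMI, inoculum and 24-hour exposure. Set aside an untreated control.
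2. Make twofold dilutions of each peptide in the medium. A range of 0.4–100 μM is workable, and each series must include concentrations on both sides of the buffer killing value.
3. Measure XTT reduction and plot a curve for each peptide relative to the control. Mark the IC90, at which activity is cut by 90%, and begin with doses beneath it.
4. Stain unfixed cells with Sytox Orange. Select a dose that has a partial metabolic effect and leaves most membranes intact.
5. If none qualifies, narrow the spacing, since less than one twofold step can separate a partial effect from permeabilisation.
6. Confirm survival by colony counts. This project requires living cells, and an intact membrane is not proof of life.

The selected doses apply only to the conditions tested. A different density, a different exposure time or a move to biofilms calls for a fresh titration. For the present project, fix cells treated at each peptide's own selected dose, keeping the tryptophan-rich peptide below its buffer killing concentration.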